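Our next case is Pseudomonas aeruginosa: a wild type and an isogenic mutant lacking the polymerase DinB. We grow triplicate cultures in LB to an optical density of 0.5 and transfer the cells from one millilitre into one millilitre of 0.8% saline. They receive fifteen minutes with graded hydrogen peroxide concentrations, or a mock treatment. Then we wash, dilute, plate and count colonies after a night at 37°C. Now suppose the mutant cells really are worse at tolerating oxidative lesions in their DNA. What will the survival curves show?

Let's imagine that the mock plates look perfect and the curves still mislead us, then work backwards. The mock tells us that both strains survive saline, washing and plating. It cannot tell us how much DNA damage the peroxide delivered.

One possibility is unequal catalase. We have roughly a few hundred million cells per millilitre, enough to destroy an appreciable share of the peroxide in fifteen minutes, so the effective dose will be below the nominal one. But to erase or fake a strain difference, one strain must clear peroxide substantially faster. These strains are isogenic, grown alike and harvested at the same density, and losing a translesion polymerase gives us no good reason to expect altered catalase. Clearance should therefore move both curves along the dose axis together.

The other possibility is the saline. DinB helps replication get past lesions, and cells without nutrients slow their replication, so might we miss its contribution? Prolonged starvation could also drain the reducing power that sustains iron-driven DNA damage. Here, though, the cells come straight from exponential growth, carrying their iron and metabolites, and the exposure is short. Nor does DinB have to act during those fifteen minutes. Washing removes the peroxide, but unrepaired lesions remain, and replication forks meet them when growth resumes on the plate. Colony formation therefore includes the step at which the mutant is impaired.

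We should expect the mutant's curve to fall below the wild type's when each is normalised to its own mock and plotted on a log scale. Both will sit near 100% at doses that do little damage, then separate as lesions accumulate, with the mutant reaching a given level of killing at less peroxide. At overwhelming doses they may converge or drop below the counting limit. The gap may be modest, since other repair pathways remain, and should be clearest at intermediate doses.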